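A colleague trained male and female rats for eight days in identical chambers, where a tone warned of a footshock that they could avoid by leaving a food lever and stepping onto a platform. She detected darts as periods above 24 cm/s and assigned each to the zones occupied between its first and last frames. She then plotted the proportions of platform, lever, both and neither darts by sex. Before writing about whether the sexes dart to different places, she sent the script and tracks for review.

The script shows where rats move fast, which leaves their destinations unresolved. A dart lasting 0.3 s near this threshold spans roughly 7 cm. A rat running from lever to platform may exceed the threshold only at the end and be scored platform only. The sexes could therefore appear to take different routes merely because they speed up at different points.

The essential revision is to classify every dart again using the track from onset minus 1 s to offset plus 1 s. Merge fragments under 0.8 s apart beforehand, and keep counts and kinematics on the unextended darts.

For each set of labels, fit log[P(category)/P(neither)] = sex × day + rat-specific intercept and day slope. Report predicted probabilities from both. Any claim of darting toward safety also needs the order of visits.

The one-second margin is not well established, so check it against speed profiles and video, and rerun at 0.5 and 2 s. Compare with equally long non-dart windows matched for rat, cue period and starting zone, and flag overlaps with shocks or other darts.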